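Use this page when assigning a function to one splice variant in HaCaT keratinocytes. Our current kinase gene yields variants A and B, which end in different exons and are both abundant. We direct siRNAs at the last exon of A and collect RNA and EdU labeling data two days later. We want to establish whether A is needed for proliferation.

1. Measure B as well as A and a common region with every siRNA. Lacking the binding site does not guarantee that B stays put. Some siRNAs reproducibly lift it, some depress it and some leave it alone, with A usually changing most.

2. Keep four siRNAs in separate wells, since mixing hides their differences. Add two independent non-targeting transfections to show noise and an all-variant pool for comparison.

3. Report A, B and A/B from 2^(−ΔΔCt), because identical knockdowns can conceal different balances. Hypothetically, A = 0.2 gives a ratio of 0.14 when B = 1.4, but 0.29 when B = 0.7.

4. Perform the experiment three times, as evidence from other genes is sparse. Trust repeated shifts that exceed control scatter. Confirm that the common region is near fA + (1 − f)B, where f is A's starting share.

5. Tolerate movement in B if A drops both outright and relative to B. Matching drops indicate whole-gene knockdown.

6. Read EdU against both levels and their ratio. A is best implicated when the effect survives either direction of B and differs from B knockdown.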